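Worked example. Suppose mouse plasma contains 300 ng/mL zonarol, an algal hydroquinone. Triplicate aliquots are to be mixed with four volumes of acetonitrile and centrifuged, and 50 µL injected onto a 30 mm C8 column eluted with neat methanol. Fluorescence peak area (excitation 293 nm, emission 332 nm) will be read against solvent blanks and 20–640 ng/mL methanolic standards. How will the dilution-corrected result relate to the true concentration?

A reversed-phase column separates compounds because water in the mobile phase drives hydrophobic molecules into the bonded layer. Neat methanol removes most of that driving force. On a C8 column only 30 mm long, even lipophilic zonarol will emerge at or very near the solvent front, along with unretained plasma components. The large injection of acetonitrile-rich extract broadens that band further.

Acetonitrile removes most protein but leaves small molecules, including tryptophan and other indoles. These absorb at 293 nm and emit appreciably at 332 nm, so the detector cannot distinguish them from zonarol.

Is there enough of this material to matter? The fivefold dilution brings zonarol to 60 ng/mL, comfortably within the standard range. Plasma tryptophan is roughly 10–20 µg/mL, giving about 2–4 µg/mL in the extract, or some 30–70 times the mass of zonarol. Even with a considerably weaker response per nanogram, it could rival or exceed the analyte signal and outweigh modest extraction losses.

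The dilution-corrected result will therefore be higher than the true 300 ng/mL, possibly severalfold. Solvent blanks and methanolic standards contain no plasma, so they will look clean, and the triplicates can agree closely because they share the same interference.

To obtain a valid result, add water to the mobile phase or use a gradient until zonarol is well clear of the front. Then confirm that extracted zonarol-free plasma has no peak at that position, and calibrate with spiked plasma.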